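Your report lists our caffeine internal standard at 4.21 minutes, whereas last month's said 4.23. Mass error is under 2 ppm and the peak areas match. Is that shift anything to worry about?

No, that shift is nothing to worry about. A difference of 0.02 minutes is 1.2 seconds, or about 0.5% of the retention time, which is normal for runs a month apart. Fresh mobile phase, a slight change in temperature or ordinary column aging can each account for it. With mass error under 2 ppm and matching peak areas, you can use the results as reported.

For future reports, it would be worth a closer look if you saw:

- A shift beyond the method's tolerance, commonly around 0.1 minutes.
- Steady drift in one direction within a run or over several batches.
- A shift accompanied by broader, tailing or split peaks.

If you're combining the two months' data, routine retention time alignment will easily absorb the difference.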